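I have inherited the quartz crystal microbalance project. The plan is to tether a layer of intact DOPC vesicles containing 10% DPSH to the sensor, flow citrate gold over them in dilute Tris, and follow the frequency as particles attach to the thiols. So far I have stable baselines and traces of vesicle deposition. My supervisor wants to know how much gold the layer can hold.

I could easily get a flat trace with perfectly good thiols. DPSH's phosphate makes the layer negative, so at this salt level citrate gold will be repelled before it can bond. I'll check the vesicles' zeta potential in running buffer. If it is negative, I'll switch to DOPC, DOTAP and DPSH at 65:25:10 by mass and verify a positive reading before tethering them. DOTAP can capture gold without sulfur, so I also need a thiol-free channel before I attribute any uptake to covalent bonds.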